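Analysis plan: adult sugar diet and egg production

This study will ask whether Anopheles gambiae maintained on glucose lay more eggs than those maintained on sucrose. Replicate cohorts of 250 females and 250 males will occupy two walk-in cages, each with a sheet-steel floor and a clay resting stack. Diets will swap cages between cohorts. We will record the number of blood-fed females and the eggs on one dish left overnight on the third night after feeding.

The conventional analysis compares dish counts from fully dark nights, but this omits eggs laid on reflective floors, a common occurrence in large cages. A difference in finding the dish could then pass for a dietary effect.

We will therefore place each dish beside the resting stack before dusk and train a dim, cool lamp on it until morning. Lamps will bypass the room timer and be shielded to limit reflections. The room photoperiod will remain unchanged.

Because this remedy has only narrow practical support, preliminary collections will alternate several intensities with no lamp. Marked floor quadrats will be cleaned each evening and counted each morning. Their egg density multiplied by floor area will estimate floor eggs. Capture will be calculated as dish eggs divided by dish plus floor eggs. The weakest light giving high capture will be fixed for both diets.

The primary outcome will be dish plus estimated floor eggs per blood-fed female, with the cohort as the replicate. Capture will be reported by diet before any difference is attributed to nutrition.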